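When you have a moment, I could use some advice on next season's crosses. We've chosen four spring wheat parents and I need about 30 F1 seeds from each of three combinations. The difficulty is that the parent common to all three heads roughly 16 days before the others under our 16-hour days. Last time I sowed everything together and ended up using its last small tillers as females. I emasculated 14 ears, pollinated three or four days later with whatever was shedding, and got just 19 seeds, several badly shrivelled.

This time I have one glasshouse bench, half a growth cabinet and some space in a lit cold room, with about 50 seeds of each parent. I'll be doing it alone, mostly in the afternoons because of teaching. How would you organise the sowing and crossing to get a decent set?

Stagger the sowings so that strong main ears coincide. Weak late tillers and scarce pollen probably explain last time's poor set.

Sow the three later parents on days 0, 7 and 14, and the early parent on days 9, 16, 23 and 30. Use about five plants per sowing for each later parent and eight for the early one, leaving reserve seed. Grow them on the bench, and keep the cabinet at about 20°C days and 15°C nights for crossed plants, since heat reduces set.

Aim for four or five ears per combination, with the early parent as female. Even ten seeds per ear would cover you.

- Emasculate as ears clear the boot, with anthers still green. Remove the top and bottom spikelets and central florets, keeping 16 to 20 florets, then bag and label.
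- Pollinate two to four days later, when stigmas are feathery, and repeat the next day if possible.
- Pollinate first each afternoon and emasculate afterwards. Choose male ears just starting to flower, clip the glumes and warm them under a lamp to bring out fresh anthers. Use the pollen within minutes.

If either parent runs ahead, hold it in the lit cold room at about 5 to 8°C for up to a week or so, waiting until ears are emerging because chilling during booting can sterilise pollen. If afternoon pollen is scarce, move the males into the cabinet and, if its other user agrees, set dawn about three hours before you arrive.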